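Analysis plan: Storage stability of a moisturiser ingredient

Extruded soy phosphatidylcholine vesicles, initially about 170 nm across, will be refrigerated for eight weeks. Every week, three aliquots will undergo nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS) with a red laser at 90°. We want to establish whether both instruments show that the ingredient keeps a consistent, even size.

NTA distributions will be estimated by iterative maximum likelihood and will remain number-weighted. Using bin fractions pᵢ and diameters dᵢ, we will plot m = Σpᵢdᵢ alongside the DLS cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m² alongside the polydispersity index. Uniformity judgements will draw on both widths.

We will not apply thin-shell intensity weighting. It does little to align means and typically puts RV some 40% under the index, which could pass an uneven sample. Because this guidance rests on limited evidence, baseline aliquots will test agreement on our instruments.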